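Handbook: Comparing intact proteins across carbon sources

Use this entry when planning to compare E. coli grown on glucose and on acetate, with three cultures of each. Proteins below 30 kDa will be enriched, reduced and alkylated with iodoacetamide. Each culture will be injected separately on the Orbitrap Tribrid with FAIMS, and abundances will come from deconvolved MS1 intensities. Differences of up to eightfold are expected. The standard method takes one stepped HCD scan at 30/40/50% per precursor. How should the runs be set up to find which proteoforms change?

1. Establish which signal supplies the abundances, since that decides what fragmentation must deliver. When small E. coli proteoforms carry iodoTMT and channels differ eightfold, stepped HCD gives all six reporters for only about a quarter of cysteine-containing identifications. Such pools call for a 25% CID scan for sequence plus an 80% HCD scan for reporters. Here, iodoacetamide adds no reporter and abundances come from MS1, so that loss cannot occur.

2. Use the MS2 time for identification. An extra high-energy scan would have no reporters to measure and would leave less time for selecting new precursors.

3. Load equal amounts, randomize the injection order, and hold the gradient and FAIMS voltages constant. Each culture has its own run, so differences between runs could otherwise pass for effects of the carbon source.

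4. Match features by mass and retention time, then normalize their intensities, so that the glucose and acetate cultures are compared on the same scale.

5. Queue all six samples with the standard single scan at 30/40/50%.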